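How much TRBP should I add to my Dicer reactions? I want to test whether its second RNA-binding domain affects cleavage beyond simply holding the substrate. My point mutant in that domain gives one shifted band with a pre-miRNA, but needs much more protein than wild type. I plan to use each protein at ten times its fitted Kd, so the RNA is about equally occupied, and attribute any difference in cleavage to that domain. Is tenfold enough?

Equal fractions of shifted RNA may hide very different amounts of protein on each molecule. With one domain disabled, TRBP can bind more weakly yet form bigger, slower complexes, apparently multimers that grow with concentration. Adding extra mutant could therefore hand Dicer a different particle, and you would credit the effect to the domain.

Before choosing doses, pass both protein-RNA mixtures over a gel filtration column in your cleavage buffer. Use at least three protein concentrations covering the binding transition, and include your intended dose. Follow the RNA label, locate TRBP by immunoblot, and run each component separately for reference. A peak that elutes progressively earlier points to multimerization. Column masses are approximate, so settle doubtful cases by light scattering. Also run the mutant on a native gel beside low and high wild-type concentrations, because wild type itself can load a second protein.

Match occupancy only under conditions where the complexes have the same stoichiometry. If none exist, call the mutant's Kd apparent, state its complex sizes, and approach the cleavage question with deletion constructs you have confirmed are monomeric.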